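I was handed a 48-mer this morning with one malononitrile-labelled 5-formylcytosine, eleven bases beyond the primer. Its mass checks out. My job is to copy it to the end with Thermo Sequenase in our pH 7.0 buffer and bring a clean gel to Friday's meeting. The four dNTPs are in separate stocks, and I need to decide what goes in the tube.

My instinct is extra dATP, since this adduct reads as T. But here the enzyme can insert either A or G, and A is what makes it pause. I would be encouraging truncation around position eleven. I want G to win, so I'll drop dATP to 37.5 µM, raise dGTP to 150 µM and hold the other two at 75 µM, allowing two hours at 60 °C. The recipe has had little testing, so I'll compare stalled and full-length bands. If pausing stays strong, I'll lower the ratio further, watching for stops from dATP shortage.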